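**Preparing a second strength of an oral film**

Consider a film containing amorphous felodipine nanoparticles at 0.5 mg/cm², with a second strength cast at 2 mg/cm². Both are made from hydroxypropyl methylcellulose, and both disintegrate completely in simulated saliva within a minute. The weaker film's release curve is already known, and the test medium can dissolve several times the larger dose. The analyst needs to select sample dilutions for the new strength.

Estimate concentration as measured payload × area × fraction released ÷ medium volume, provisionally taking the fraction from the weaker film. Higher loading can reduce the mass released when amorphous nanoparticles sit for hours in a gel, probably because dissolved drug precipitates before escaping. These films disperse within a minute, so no lasting gel confines the drug. Ordinary scaling is therefore appropriate. For equal film areas and medium volumes, expect about four times the concentration, dilute accordingly, and confirm with the normal dissolution run. There is no reason to change the polymer.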